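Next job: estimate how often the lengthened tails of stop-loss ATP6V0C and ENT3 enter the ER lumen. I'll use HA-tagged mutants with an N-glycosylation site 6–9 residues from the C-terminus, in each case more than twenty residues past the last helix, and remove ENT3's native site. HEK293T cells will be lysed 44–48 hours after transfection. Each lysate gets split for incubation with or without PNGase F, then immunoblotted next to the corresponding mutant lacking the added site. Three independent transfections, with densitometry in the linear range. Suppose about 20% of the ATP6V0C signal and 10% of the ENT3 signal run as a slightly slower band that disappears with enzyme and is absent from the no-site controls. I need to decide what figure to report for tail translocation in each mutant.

I should report about 20% for ATP6V0C and about 10% for ENT3, stated as the fraction of each protein carrying a glycosylated, and therefore lumen-exposed, tail. Each figure is the slower band divided by the sum of both bands in the untreated lane, given as the mean and spread of the three transfections.

The assignment is sound because N-glycans are added only on the luminal side of the ER membrane. Removal by PNGase F identifies the shift as an N-glycan, and its absence from the no-site controls places that glycan on the added tail site. ENT3's native site has been removed, so it cannot contribute. Both sites also lie comfortably beyond the roughly 12–14 residues from the membrane that oligosaccharyltransferase needs to reach them.

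Had there been no shift, I would have wondered whether the constructs ever reached the glycosylation machinery, or whether one glycan could be resolved on these proteins. The result itself answers both questions, since each mutant gives a visible, site-dependent, enzyme-sensitive band. Sites this near the C-terminus can be modified after translation, although some luminal tails may be missed. That makes the figures conservative estimates for the protein present at harvest, as is usual for this assay.

My write-up will say that the extended tail reaches the ER lumen in at least about one in five ATP6V0C molecules and one in ten ENT3 molecules at steady state.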